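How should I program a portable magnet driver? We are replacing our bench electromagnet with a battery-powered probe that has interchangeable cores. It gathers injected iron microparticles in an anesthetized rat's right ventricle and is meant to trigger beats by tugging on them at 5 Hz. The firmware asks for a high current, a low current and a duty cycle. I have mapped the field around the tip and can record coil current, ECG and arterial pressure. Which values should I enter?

Beats triggered by loose particles appear to follow impacts on the heart wall, so the field needs to be fully off for most of each cycle. That pause probably lets the particles loosen so they can strike again. It is natural to set a modest low current or a high duty cycle to stop blood from carrying them away. Either retains them but nearly abolishes capture, apparently because pinned particles only press harder. Your field map cannot establish that a waveform will pace, however large the calculated force.

Enter zero for the low current and 20% for the duty cycle, then proceed as follows.

1. Fit a low-coercivity core, so that the field vanishes with the current.
2. Find the current that gives about 0.2 T and 42 T/m at the ventricle. Hold it steady while injecting 15 mg of roughly 8 µm particles, and for 30–60 seconds afterward. Do not pulse during injection.
3. Switch to square pulses at twice that current for 40 ms, followed by zero for 160 ms. For slower rates, keep pulses at 30–60 ms and extend the pause.
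4. Confirm that the measured current reaches zero. Each edge takes roughly inductance × current change / driver voltage, so a low battery voltage can slow it. About 20 ms is fast enough.
5. Count synchronized beats on arterial pressure, since the pulses distort the ECG.

Expect capture to last from a few seconds to about twenty. The fading is probably washout, which you should accept as the price of release. To check, compare unwashed cryosections of hearts frozen before and after pacing with a magnet in place.

If another waveform never captures, try these pulses without reinjecting. Recovery shows that the waveform was at fault. These settings rest on limited evidence and are not a proven optimum.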